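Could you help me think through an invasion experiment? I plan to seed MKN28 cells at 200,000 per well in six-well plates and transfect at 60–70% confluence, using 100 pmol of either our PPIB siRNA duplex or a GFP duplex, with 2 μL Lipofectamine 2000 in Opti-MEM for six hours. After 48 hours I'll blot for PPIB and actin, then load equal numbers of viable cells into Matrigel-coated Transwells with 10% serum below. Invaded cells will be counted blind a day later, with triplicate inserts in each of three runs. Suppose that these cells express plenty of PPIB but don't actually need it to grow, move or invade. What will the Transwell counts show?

Matrigel assays were developed around aggressively invasive tumour cells, and rely on cells crossing the matrix before differences in growth matter much. MKN28 cells are comparatively cohesive and modest invaders, so your counts may be low at 24 hours. That would only spoil the comparison if control counts approached background, which a pilot with and without serum below will show. Loading equal viable numbers removes most of any growth difference from the preceding two days.

The other concern is that the PPIB duplex could repress unrelated transcripts through seed matches. The GFP duplex has a different seed and cannot control for this, and neither can the blot. Your dose is 50 nM if the volume is 2 mL, enough for some off-target repression. To change the counts appreciably, though, this particular sequence would have to impair survival or hit genes that limit invasion. Some duplexes do, but most seed effects are modest, and nothing you describe singles yours out. It is a reason to verify a positive result, but not enough to predict one.

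If PPIB is dispensable, I would expect about the same number of invaded cells in both groups, with a ratio near one across runs, even with a much weaker PPIB band. Provided the knockdown is good and controls invade clearly above background, that is an informative negative. Should a reproducible difference appear, try independent duplexes at around 10 nM or an siRNA-resistant rescue before attributing it to PPIB.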